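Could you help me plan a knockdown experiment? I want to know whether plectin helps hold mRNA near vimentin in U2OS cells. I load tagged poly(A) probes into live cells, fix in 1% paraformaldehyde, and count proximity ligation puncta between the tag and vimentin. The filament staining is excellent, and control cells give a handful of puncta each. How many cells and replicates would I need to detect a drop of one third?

The usual power calculation would start from your current counts, but paraformaldehyde may have depressed them, even with excellent staining. Your probes hybridize before fixation, so fix to suit vimentin. Cold methanol for 10 minutes, then acetone for 2, should yield more puncta without detectable probe loss. The gain is uncertain for your antibody, so compare both preparations by proximity ligation, twice, on about 30 cells each. Include untagged-probe and vimentin-disruption controls, and check probe volume. Then calculate sample size from the better preparation's mean and its variation between cells and replicates.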